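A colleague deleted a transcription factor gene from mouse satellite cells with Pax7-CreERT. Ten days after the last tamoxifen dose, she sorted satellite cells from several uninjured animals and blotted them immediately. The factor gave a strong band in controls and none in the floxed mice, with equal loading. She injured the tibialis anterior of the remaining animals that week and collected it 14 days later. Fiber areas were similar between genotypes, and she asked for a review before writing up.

A hasty review would wrongly dismiss this result as the work of leftover protein and send her back for months of extra experiments. That objection applies when a protein outlasts its gene. CaMKII, for example, appears able to remain in quiescent satellite cells for three months or more after tamoxifen, so repair begins with protein on hand and a real requirement can be missed. Such a target calls for one injury to dilute the protein, eight weeks of recovery, a blot confirming loss, and a second injury for the measurement.

Her blot rules that problem out. The cells came straight from uninjured muscle, with no chance to dilute anything by dividing in culture, and the factor was already undetectable. One injury is therefore sufficient. It is also easier to interpret, because no deficit is carried over from an earlier repair.

She should proceed with the usual analysis, measuring whole sections, calculating one mean per mouse, and comparing against tamoxifen-treated Cre-only controls. She can report no detectable change at day 14, with a confidence interval showing how large a deficit remains possible.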